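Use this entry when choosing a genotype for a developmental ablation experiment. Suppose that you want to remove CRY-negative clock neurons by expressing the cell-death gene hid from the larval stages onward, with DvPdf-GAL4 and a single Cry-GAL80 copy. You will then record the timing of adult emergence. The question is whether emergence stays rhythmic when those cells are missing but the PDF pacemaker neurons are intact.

Add Pdf-GAL80 as your first measure to protect the PDF neurons, and verify the resulting genotype before collecting emergence data. In adult brains, Pdf-GAL80 alone removes DvPdf-GAL4 reporter expression from those cells. A single Cry-GAL80 copy does not clear the PDF-positive s-LNvs, even though they are counted as CRY-positive and the same copy clears the fifth s-LNv and the CRY-positive LNd. Lost rhythms could therefore reflect damage to the pacemakers you meant to spare.

The adult pattern is only a starting point for larvae and pupae, and residual GFP does not establish that there would be enough Hid to kill a cell. Dissect your combined genotype at both stages, with GFP in place of hid. Stain for PDF, and scan it beside the driver without GAL80, keeping the settings unchanged and avoiding saturation. Look for GFP in both cell bodies and dorsal projections. Then confirm that the PDF neurons survive in the hid flies themselves.

Proceed to the emergence assay once those neurons are both unlabeled and intact.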